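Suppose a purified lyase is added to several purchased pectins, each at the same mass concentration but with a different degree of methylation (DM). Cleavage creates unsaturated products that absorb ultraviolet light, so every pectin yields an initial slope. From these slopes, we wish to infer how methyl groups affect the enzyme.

Changing bottles changes chain length as well as DM. To a linear approximation, a rate difference is therefore Δv = a·ΔDM + c·ΔMn, where Mn is number-average molecular weight. The apparent methylation slope becomes a + c·ΔMn/ΔDM, and its second term can dominate.

To recover a, we must make ΔMn zero or estimate c, which may be negligible for some enzymes. Both routes require measuring Mn by size-exclusion chromatography and verifying DM chemically. With few pectins, match their sizes. With about fifteen, regress rate on standardized DM, its square (allowing an optimum), and standardized Mn, galacturonic acid content and acetylation. Separation fails if DM and Mn correlate strongly, and one product can dictate the fit, so omit each in turn.

Next, each rate follows v = Vmax·S/(Km + S). The ratio between two pectins thus approaches their Vmax/Km ratio at low S and their Vmax ratio at saturation. Since methylation often acts mainly on Km, an advantage can disappear as S rises, or reverse if Vmax favors the other pectin. Hence we fit curves over 0.01–2 mg/mL on similarly long pectins near 0, 55 and 80% DM, and require agreement with the size-adjusted result.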